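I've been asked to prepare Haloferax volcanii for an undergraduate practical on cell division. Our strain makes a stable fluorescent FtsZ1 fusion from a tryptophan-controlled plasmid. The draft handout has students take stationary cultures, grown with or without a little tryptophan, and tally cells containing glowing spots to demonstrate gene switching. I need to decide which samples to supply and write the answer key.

Their tallies could match, because the promoter leaks once growth stops. I'll have students count spots per cell and measure size and background-corrected brightness at one nonsaturating exposure. The key should predict several small spots without tryptophan, versus one about ten times brighter with it. I'll also supply both cultures regrown for 12 to 18 hours in their original recipes. Leaky spots fade by roughly 12 hours, while even gentle continuous induction leaves persistent foci, probably aggregates. Support for this is narrow, so I'll rehearse with our strain first.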